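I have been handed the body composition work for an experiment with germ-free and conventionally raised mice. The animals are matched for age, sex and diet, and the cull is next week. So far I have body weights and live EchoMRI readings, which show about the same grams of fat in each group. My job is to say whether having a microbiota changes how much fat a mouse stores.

Before I call this no difference, what was in the scanner? A germ-free mouse carries roughly 3 g of caecum and only 2–4 g of fat, and the instrument seems to count an unpredictable share of the contents as fat. My germ-free animals could be leaner and still read the same.

Could I subtract the caecum from body weight? That leaves the grams of fat wrong. Could I rescan without it? That brings its own artefact, since conventional readings can go up.

So dissected depots must be my primary outcome, and I need a helper. I will weigh each mouse, then remove and weigh the full caecum, because it gives the group away. My colleague will get coded carcasses and weigh the interscapular brown, inguinal white and visceral white fat, following boundaries we agree beforehand.

I will compare each depot in grams, with live lean mass as a covariate, and call the result an index of adiposity. Evidence on the scanning error is limited, so I will also plot scanned fat against summed depots and see whether my germ-free points sit higher.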